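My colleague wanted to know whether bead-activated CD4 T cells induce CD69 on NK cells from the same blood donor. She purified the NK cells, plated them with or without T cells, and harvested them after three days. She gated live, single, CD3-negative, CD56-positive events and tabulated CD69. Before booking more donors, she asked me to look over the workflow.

The CD3-negative gate needs to go. Activated T cells pass CD3 to NK cells during contact, and anywhere from one NK cell in twenty to two in five may stain positive. Her gate removes these only from mixed wells. They are probably among the most stimulated, so she may be understating CD69 induction. Excluding CD4 would also lose NK cells, which can become CD4-dim, while CD56 alone admits some T cells.

For the next donor, she should confirm NK purity and label the NK cells before mixing, using 5 µM CFSE for 10–15 minutes at room temperature. After quenching and thorough washing, that batch should supply both conditions. She should leave FITC free of antibodies, harvest with EDTA and pipetting, and score CD69 among all live CFSE-positive singlets, confirming that they express CD56. Unlabelled T cells alone should leave this gate nearly empty.

The effect on CD69 is an inference, so she should also apply her old gate within the labelled population and report, per donor, the fraction lost and the change in CD69.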